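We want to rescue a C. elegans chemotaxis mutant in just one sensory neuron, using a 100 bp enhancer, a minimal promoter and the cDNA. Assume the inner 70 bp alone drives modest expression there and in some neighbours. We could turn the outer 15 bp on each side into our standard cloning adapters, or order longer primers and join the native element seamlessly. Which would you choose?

The adapter route treats surviving the loss of some sequence as evidence of surviving its replacement. But each edit puts the remaining DNA in different surroundings, and a compact regulatory element can respond very differently to the two.

In your case, the inner 70 bp would be flanked by sequence it has never been tested with. Its expression in neighbouring cells also says that it isn't equivalent to the whole enhancer. If the adapted driver made no transcript, the worms would stay defective, and you might wrongly decide that your gene acts in another cell.

Take the seamless route. An enhancer core can be active with its ends removed and entirely inactive with those ends swapped for other bases of the same length. The evidence is narrow and the explanation unknown, but longer primers are cheap.

Keep all 100 native bases, and coexpress a fluorescent protein to confirm where the driver is on. If you later need the adapters, first test each alone and both together in a reporter, against the matching deletions and the intact element. Use several independent marked lines, and adopt the adapted version only if it retains both strength and single-neuron specificity.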